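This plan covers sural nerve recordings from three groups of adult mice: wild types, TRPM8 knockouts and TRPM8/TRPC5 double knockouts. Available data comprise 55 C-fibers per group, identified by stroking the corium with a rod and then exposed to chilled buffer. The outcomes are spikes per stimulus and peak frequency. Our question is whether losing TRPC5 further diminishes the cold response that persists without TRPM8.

The knockouts could falsely appear identical, because 55 units may omit a highly responsive class of around 5% (3/n), mechanosensitive fibers included. All three groups will therefore undergo an additional screen of at least 100 filaments each, with ice moved just clear of the tissue. Both searches will start from 35°C so that early-activating fibers remain detectable. Hits will be isolated, rewarmed, cooled under control and reported separately, with incidence per filament tested. Rod-identified units alone will determine responder percentages. Given the few hits expected, apparent depletion will remain provisional pending pharmacological confirmation.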